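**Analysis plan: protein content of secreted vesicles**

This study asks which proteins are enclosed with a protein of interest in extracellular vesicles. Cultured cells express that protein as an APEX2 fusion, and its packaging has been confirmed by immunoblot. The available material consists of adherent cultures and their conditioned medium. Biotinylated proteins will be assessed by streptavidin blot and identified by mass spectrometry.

We will analyse only vesicles labelled after pelleting. Reactions performed in conditioned medium can biotinylate cells while missing vesicles that carry the enzyme, so a blank result would say nothing about cargo.

Untreated medium will therefore be cleared, concentrated approximately tenfold and precipitated with polymer. Separately from the cells, intact pellets will receive 500 µM biotin-phenol for 30 minutes and a one-minute pulse of 1 mM H2O2, followed by quenching and lysis. Because supporting evidence is limited, samples will advance to mass spectrometry only if their smear clearly surpasses a no-peroxide pellet's.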